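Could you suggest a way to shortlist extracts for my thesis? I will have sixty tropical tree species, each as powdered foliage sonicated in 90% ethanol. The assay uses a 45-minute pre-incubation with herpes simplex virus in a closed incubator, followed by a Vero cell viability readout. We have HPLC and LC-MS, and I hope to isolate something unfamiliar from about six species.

Each score will be the combined effect of hundreds of compounds, many of them common to the whole collection. Contribution depends on potency as well as amount, so a tiny shared peak can outweigh all the large, interesting ones.

For foliage in alcohol tested against an enveloped virus, that peak may be pheophorbide A, a product of chlorophyll breakdown. A simple league table would flatter extracts rich in it, and inspecting their major constituents could have you crediting the wrong molecule.

As little as one part per thousand can make an extract strongly protective at 50 µg/mL, even inside a dark incubator. Not every laboratory finds this, so build your shortlist around a test of it.

Start by measuring the pigment in all sixty by HPLC at 650 nm, calibrated with authentic material. Next, assay the pure compound in three independent runs with your own cells, virus and lighting. Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is the slope. For each extract, c is dose times pigment mass fraction, and the excess is measured protection minus P(c). Use the lowest strongly protective, non-toxic dose, diluting further if P(c) approaches one. Shortlist extracts with over 80% protection and a significant excess, rank them by that excess, and break ties by lower effective dose.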